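How can one broth both support and fail to support the same bacterium? I've been reading about a Bordetella bronchiseptica mutant with a single respiratory oxidase. Moved from blood agar into defined broth, it doesn't grow. Passaged first on a solid version of that broth, it grows almost normally. The cause is unknown.

Evidently an ability can look absent merely because of where the organism was last kept.

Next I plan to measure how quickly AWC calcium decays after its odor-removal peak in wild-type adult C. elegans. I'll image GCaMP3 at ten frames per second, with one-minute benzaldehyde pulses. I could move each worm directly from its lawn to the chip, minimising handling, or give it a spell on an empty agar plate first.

Direct transfer again brings the previous environment into the test: lawn for blood agar, chip for broth. I risk having no peak to fit, and calling a capable neuron defective. The bacteria only suggest where to look, since their remedy involves new growth and mine involves going hungry.

Freshly fed adults can have an essentially absent AWC removal response, for reasons still unclear. Results elsewhere conflict, so I'll take the empty plate but keep a directly loaded group as a check. I'll compare that group with fasts of 15, 30, 60 and 120 minutes, using at least ten worms each and recording without odor too. All decay measurements will then use the shortest reliable fast, with loading time included.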